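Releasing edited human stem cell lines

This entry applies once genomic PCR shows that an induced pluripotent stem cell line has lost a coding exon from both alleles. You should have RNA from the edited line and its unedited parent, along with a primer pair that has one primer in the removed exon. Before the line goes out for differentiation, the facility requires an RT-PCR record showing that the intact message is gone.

Assign any band by its sequence before passing or failing a line. Retrocopies are spliced mRNAs reinserted into the genome, and recent ones keep both primer sites and the exon junctions. A transcribed copy can give a wild-type-sized band in a true knockout, even with clean no-RT controls.

1. Search the genome with the spliced mRNA first. Look for intronless matches, including inside other genes' introns, and check alternative assemblies because the reference may miss copies. Absence from expression databases does not prove silence. If you cannot search, run intron-spanning primers on genomic DNA, where a cDNA-sized product suggests a copy.

2. Align each copy with the gene, including untranslated regions. Choose a restriction site found only in the gene's amplicon, or put primer 3' ends on differences, since size will not separate the products.

3. Run digested and undigested products from both lines. Unedited cells expressing both sources give fragments plus an uncut band, whereas knockouts give only the uncut band. Loss of the fragments is the evidence you need. Include pure product from the gene itself to confirm complete digestion, and remember that heteroduplexes can resist cutting.

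4. Clone any knockout product and sequence several clones, because one band can hold several copies. Match variants to genomic loci to exclude polymerase errors. Hold the line if the gene's own sequence appears, as this suggests contamination, misgenotyping or incomplete deletion.

5. Confirm that the band requires reverse transcriptase, since a copy's DNA also amplifies. Use cap-dependent 5' RACE if you need to know whether the copy makes its own capped transcript.

6. Amplify with primers outside the deletion, because the first pair cannot detect exon-skipped messages.

If no transcribed copy matches, expect blank knockout lanes. Otherwise, record the copy on the release form without assuming that it is inert or that it compensates. Detecting RNA does not demonstrate protein.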